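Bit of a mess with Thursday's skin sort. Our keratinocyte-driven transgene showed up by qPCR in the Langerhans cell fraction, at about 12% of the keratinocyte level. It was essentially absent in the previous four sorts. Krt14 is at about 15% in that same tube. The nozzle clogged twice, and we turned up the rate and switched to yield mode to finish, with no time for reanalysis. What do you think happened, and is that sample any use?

Almost certainly keratinocytes got into the tube. The transgene at 12% and Krt14 at 15% match within qPCR error, and yield mode accepts droplets containing unwanted neighbours, especially at high rates. The clogs may also have shifted the drop delay. Langerhans cells can acquire keratinocyte RNA, but that would hardly appear only in the troubled sort.

Exclude this sample from transgene, transfer and global expression analyses, and record why. It can still serve for primer testing or qualitative detection of Langerhans-specific genes. Subtracting the contamination would be too imprecise. To confirm, check Krt14 in the four earlier fractions, where it should be much lower.

If you need a replacement:

1. Limit clumping with DNase I at about 0.1 mg/ml during dissociation, then wash into buffer with 2 mM EDTA and filter at 40 µm just before sorting.
2. Use a 100 µm nozzle, purity mode and a modest rate, rechecking the drop delay after any clog.
3. Gate live singlets positive for CD45 and MHC II, since EpCAM also marks keratinocytes.
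4. Change collection tubes after any clog or settings change, so the good cells stay clean.
5. Reanalyse a few hundred cells, aiming for at least 95% purity.

If time is the constraint, enrich with CD45 beads first to shorten the sort considerably.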